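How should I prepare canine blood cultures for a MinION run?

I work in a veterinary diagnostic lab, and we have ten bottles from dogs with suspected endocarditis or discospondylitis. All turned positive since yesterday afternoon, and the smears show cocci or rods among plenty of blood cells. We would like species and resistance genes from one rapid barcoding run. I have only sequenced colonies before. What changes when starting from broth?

A quick reading of those smears would suggest that dog DNA will swamp the run and must be removed first. However, canine red cells have no nuclei, and the bacteria have been multiplying for hours. Positive broth usually yields mostly microbial DNA. For a host fraction h, depletion can improve output by at most 1/(1−h), which is around 1.6-fold for human cultures. In exchange, you risk contaminated extracts that shut down the pores for all ten samples.

Here is what I would do.

1. Take 1–1.5 mL from each bottle within about a day of its signal.
2. Feed it directly into the QIAamp BiOstic Bacteremia protocol. Keep the kit's pelleting, bead beating and inhibitor removal, but do not spin out, lyse or wash away dog cells first.
3. Measure DNA by fluorometry and record both absorbance ratios. A normal A260/280 can hide an unusable extract.
4. Give a 1.8× AMPure XP cleanup to anything under 2.2 for A260/230 or under 1.8 for A260/280. Measure again and set aside persistent failures.
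5. Barcode 200 ng of each. A flow cell takes about 12 samples, so you have room for negative controls.
6. Leave adaptive sampling off, since its benefit is brief. Map reads to the dog genome and drop the matches.
7. Look for species within the first hour or so. For resistance genes, continue until the organism's bases divided by its genome size reach 25, which may take overnight. Keep doing your susceptibility tests.

The figures and cutoffs rest on limited experience with human bottles, so pilot a few of yours before committing the batch. Watch how the pores hold up, compare with your plates, and calculate the canine share of bases. If that share really prevents adequate coverage, run depleted and untreated halves on different flow cells and choose whichever gives more microbial bases per hour.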